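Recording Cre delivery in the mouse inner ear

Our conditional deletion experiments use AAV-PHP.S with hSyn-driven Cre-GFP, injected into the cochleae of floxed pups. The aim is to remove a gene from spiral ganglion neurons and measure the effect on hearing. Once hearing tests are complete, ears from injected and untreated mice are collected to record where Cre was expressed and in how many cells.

1. Treat inner hair cells as possible sites of deletion. This capsid with hSyn can label the majority in neonatally injected gerbils, so a hearing change need not be neuronal. Mice may differ, and the gerbil data are few, so inspect each cohort.
2. Fix, decalcify and prepare 220 µm vibratome sections perpendicular to the modiolus. This step matters most because it displays many adjacent hair cells with their neurons, whereas thin mid-modiolar sections barely sample the row.
3. Apply antibodies to GFP, parvalbumin and calretinin for 72 hours and secondaries for 48 hours, then clear. Thick tissue needs time for penetration.
4. Image both populations in every turn. For consistent scoring, require hair cell GFP to exceed the non-neural mean by two standard deviations.
5. Log positive and total densities beside untreated values, since percentages conceal missing cells.
6. Withhold the description “neuron-specific” if hair cells are positive. Even if they are negative, glia and outer hair cells need their own markers.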